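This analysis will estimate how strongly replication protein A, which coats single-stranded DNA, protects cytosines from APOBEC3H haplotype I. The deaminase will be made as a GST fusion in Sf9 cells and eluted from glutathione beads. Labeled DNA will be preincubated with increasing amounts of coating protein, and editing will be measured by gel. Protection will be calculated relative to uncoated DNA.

We will replace the eluate with freshly washed, enzyme-loaded beads in every reaction. Sf9-derived GST-haplotype I edits DNA while bound but shows no detectable editing after elution, which would leave no baseline against which to measure protection. Each series will use equal portions of one batch on the day of purification, because bound activity drops with time at 4°C.

Protection will equal one minus the ratio of the edited fraction in coated DNA to that in uncoated DNA. How closely bound enzyme matches native activity is unsettled, so we will report protection against the immobilized fusion.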